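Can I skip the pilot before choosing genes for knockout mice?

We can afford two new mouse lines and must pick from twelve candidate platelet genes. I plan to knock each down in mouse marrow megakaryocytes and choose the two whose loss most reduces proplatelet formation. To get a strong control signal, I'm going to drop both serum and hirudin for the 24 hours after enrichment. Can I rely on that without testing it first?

Yes, you can omit hirudin at that stage. Where serum withdrawal increases proplatelet formation in mouse marrow cultures, it does so without hirudin. But don't skip the pilot, because some labs get the increase and others don't. With a weak control signal, counting noise could decide which mice you make.

Keep serum, hirudin and 50 ng/mL thrombopoietin for the 72-hour maturation. Then take gradient-enriched cells carrying your non-targeting control and plate them two ways, in your proposed medium and in the ordinary one with serum and hirudin. Density and thrombopoietin should match. Do that on three unrelated preps.

The next day, look at the actual number of cells with proplatelets alongside the total still alive. Going by percentage alone could make a medium that kills round cells look like the winner, and you might end up ranking genes by their effects on survival.

If serum-free wins on both number and percentage, with viability you can accept, rank all twelve genes in it. Otherwise, pick your two lines from a screen in the ordinary medium.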